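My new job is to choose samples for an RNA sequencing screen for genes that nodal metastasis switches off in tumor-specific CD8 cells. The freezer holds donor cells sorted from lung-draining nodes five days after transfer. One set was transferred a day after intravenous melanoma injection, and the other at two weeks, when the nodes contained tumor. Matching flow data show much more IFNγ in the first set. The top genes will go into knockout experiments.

If I sequence only these sets, we could spend a year knocking out genes that reflect time since injection. The early cells probably benefited from debris activating antigen-presenting cells. Small, settled nodules may already produce activated cells that lack IFNγ, with no tumor in the node at all.

What I need most is a reference from established tumors with clean nodes. I will request transfers around day 7, plus a stable, noninvasive line at two weeks, keeping the five-day harvest. Day 1 becomes my positive control. Calibrated PCR for a tumor transcript must cover both transfer and harvest, because invasion could start in between.

Before paying for libraries, I will check CD69 at 24 hours in companion mice against unchallenged recipients, then division and restimulated IFNγ at day 5. Published experience is inconsistent, so I need to see this in our hands.

If the clean-node cells activate and divide but lack IFNγ, invasion is not needed for that loss. Only changes beyond that reference belong on my list of metastasis candidates.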